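One extra G marks certain RNA fragments from the virus LCMV. Overlook it, and those that are 21 nucleotides long get tallied with the similarly sized small interfering RNAs, exaggerating the host's antiviral response.

A gel can mislead similarly. The protein LC3B runs faster once attached to lipid, but so does a soluble intermediate made by its activating enzyme. In both examples, a size category has more occupants than its name suggests.

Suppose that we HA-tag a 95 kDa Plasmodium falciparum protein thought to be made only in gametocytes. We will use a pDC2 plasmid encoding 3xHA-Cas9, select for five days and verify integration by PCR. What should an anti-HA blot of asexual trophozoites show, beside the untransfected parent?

Again, size alone would supply the name, so any detectable neighbour would be mistaken for the target.

| Readout | Intended | Also counted |
|---|---|---|
| Read length | Interfering RNA | Viral fragments |
| Fast band | Lipidated LC3B | Intermediate |
| 95 kDa band | Tagged target | Presumed Cas9 fragment |

A band may therefore appear even if the gene is silent, falsely suggesting asexual expression.

Tagged Cas9 can remain after brief selection, giving bands near 168 and 95 kDa. Neither the parent nor integration PCR identifies them. Add trophozoites expressing the same Cas9 without another HA protein, verify their 168 kDa band, and image the entire membrane. Treat a shared 95 kDa band as probably Cas9-derived, and use a target-specific antibody before claiming expression.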